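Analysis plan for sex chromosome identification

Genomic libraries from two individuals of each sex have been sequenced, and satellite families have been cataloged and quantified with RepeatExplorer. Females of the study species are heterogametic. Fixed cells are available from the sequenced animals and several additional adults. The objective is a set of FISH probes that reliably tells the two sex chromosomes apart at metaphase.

Sex bias will determine no more than half of the panel. Whole-genome ratios miss W blocks masked by autosomal copies, as well as repeats placed differently on Z and W. An autosomal polymorphism can also generate the strongest bias, even one amounting to megabases.

The biased portion will comprise families whose library-normalized female/male ratio is at least 2 or below 0.75, or which lack male reads. Abundant families in each direction come first. Strongly female-biased families below 0.02% of the genome stay eligible as possible W-exclusive markers.

All other places will be filled irrespective of ratio, in this order: sex-chromosome satellites of relatives, families sharing a supercluster with ribosomal DNA, and clearly tandem families of both top and moderate abundance (about 0.1–0.25%).

Every probe will be scored for arm, position, site number and intensity in several adults per sex, including those sequenced. Two-color FISH will orient probes marking both chromosomes. The allocation has only thin empirical support, and a marker will be accepted only when its pattern repeats across animals.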